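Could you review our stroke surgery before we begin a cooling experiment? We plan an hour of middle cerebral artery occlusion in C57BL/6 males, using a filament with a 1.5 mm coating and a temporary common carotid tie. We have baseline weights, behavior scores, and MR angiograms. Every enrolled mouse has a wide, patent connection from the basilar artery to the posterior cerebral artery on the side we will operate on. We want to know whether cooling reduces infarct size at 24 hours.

Your planned surgery suits these animals. Carotid closure causes trouble when the posterior cerebral artery has no useful basilar connection, as in about half of unselected C57BL/6 mice. The tie then starves the hippocampus and thalamus and can roughly double the lesion. Such mice need an open carotid, a temporary pterygopalatine tie, and a short coating.

Your angiograms show that every enrolled mouse has the connection. Basilar blood can supply the posterior territory while the carotid is closed, so go ahead as usual.

1. Randomize the mice to cooling or normal temperature. Provide anesthesia and analgesia, and record baseline Doppler flow over the middle cerebral territory.
2. Expose the carotid bifurcation, sparing the vagus nerve, and place your releasable common carotid tie.
3. Ligate and divide the external carotid. Control backflow from the internal carotid while introducing the filament through the stump.
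4. Advance until flow drops sharply, then secure the filament. Keep your short coating, since a long one could obstruct the posterior artery's origin.
5. Look for a fall of over 80%, and check filament position if it is smaller. Apply the same predefined exclusion rule to both groups.
6. After 60 minutes, withdraw the filament, close the stump, release the carotid, and confirm reperfusion. Follow the assigned temperature schedule.
7. At 24 hours, have someone unaware of allocation measure stained serial sections.

Compare the groups using 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, which corrects for swelling. Base group sizes on the variability in your own pilot.

Reports on how much carotid closure affects the posterior territory are mixed, so look at the hippocampus and thalamus during routine sectioning to confirm the expected pattern. Nothing in your present data calls for a different operation.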